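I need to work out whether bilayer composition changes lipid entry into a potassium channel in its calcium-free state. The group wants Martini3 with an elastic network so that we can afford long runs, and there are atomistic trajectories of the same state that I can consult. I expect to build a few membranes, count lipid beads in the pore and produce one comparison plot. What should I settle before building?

Pore water comes first. Calcium-free Aplysia BK usually dries atomistically, but in Martini3 with intersubunit elastic bonds it stays wet and lets in little lipid. Keeping water out brings in far more and virtually wipes out the difference between membranes. My single plot could likewise show an effect confined to a wet pore, so I need to check our channel.

I'll compare water and lipid counts at both resolutions, allowing about four waters or lipid heavy atoms per bead. Two wet pores would mean the usual setup is enough.

Drying on the atomistic side alone means every membrane needs a dry twin. I'd delete cavity water and hold it out with a repulsive sphere, starting at a radius of 1.1 nm and tuning until just the cavity is dry. Both twins would get identical backbone restraints and tens of microseconds across independent replicas. The forced void might take up any lipid and hide a real difference, so I'd plot wet and dry effects separately.

I'll do the hydration comparison before queuing production.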